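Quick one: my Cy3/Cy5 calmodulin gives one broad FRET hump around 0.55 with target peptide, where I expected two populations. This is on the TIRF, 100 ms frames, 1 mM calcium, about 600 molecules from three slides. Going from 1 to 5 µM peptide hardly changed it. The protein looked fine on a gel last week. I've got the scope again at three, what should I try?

My best bet is that you're seeing only bound calmodulin. Many target peptides bind with nanomolar affinity, so both concentrations would saturate it. At three, I'd try this order:

1. Record calcium without peptide in a fresh channel, then add 0.1, 1, 10, 100 and 1,000 nM. Two populations should be clearest near half saturation. If nothing shifts, try fresh peptide and compare with 2 mM EGTA in calcium-free buffer. No response to either suggests impaired protein or insensitive label positions.

2. Check for time averaging, since calmodulin's lobes move much faster than 100 ms. Try 10 to 20 ms frames with more laser power, oxygen scavenger and 2 mM Trolox. Anticorrelated donor and acceptor fluctuations point to real exchange.

3. Check for surface or dye effects. If molecules sit at different, steady FRET values, use a fresh PEG slide and keep only traces with single-step bleaching and steady total intensity.

Before you go, look through 30 existing traces and plot the three slides separately. Jumps within traces move step 2 to the top, while offsets between slides point to step 3. Make the peptide dilutions in low-binding tubes with 0.1 mg/mL BSA to limit losses.

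If the hump shifts but never splits, its mean still gives you a binding curve, and confocal bursts can probe exchange down to about a millisecond.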